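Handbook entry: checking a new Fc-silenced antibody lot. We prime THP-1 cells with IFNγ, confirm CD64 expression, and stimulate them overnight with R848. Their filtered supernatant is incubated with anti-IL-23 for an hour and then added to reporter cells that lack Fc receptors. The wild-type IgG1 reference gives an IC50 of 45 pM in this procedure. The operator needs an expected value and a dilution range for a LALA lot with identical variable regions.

These curves arise from antibody binding a fixed cytokine pool.

1. Check what reaches the reporters. Silenced antibodies can lose roughly tenfold potency when producers keep secreting beside responders, a penalty that wild type offsets through CD64 anchoring. Here, filtration removes the producers.
2. Expect about 45 pM for LALA, because both formats bind beforehand and neither can anchor.
3. Run the usual twelve threefold dilutions from 10 nM to cover both plateaus.
4. Compare the fitted IC50s directly. Investigate a substantially weaker lot, since Fc silencing would not explain it.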